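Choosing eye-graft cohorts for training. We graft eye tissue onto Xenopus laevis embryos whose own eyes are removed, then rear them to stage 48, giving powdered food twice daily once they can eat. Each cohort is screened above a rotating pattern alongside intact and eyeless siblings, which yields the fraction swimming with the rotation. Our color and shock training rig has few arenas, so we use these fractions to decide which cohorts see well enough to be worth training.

1. Move all cohorts and controls into clean medium 24 hours before screening, and give no food until screening ends. Full tadpoles often lie still, so ordinary feeding could make you reject successful grafts. The transfer removes suspended food.
2. Put three to five animals in each 15 cm dish, with triangles circling near the rim at about 18 degrees per second, roughly their swimming speed.
3. Record clockwise, counterclockwise or other after 15 minutes. Reverse the rotation, repeat, and average the following fractions to balance any turning preference.
4. Count motionless animals and look for leftover food before rejecting a cohort, because its score cannot exceed the fraction that swam scorably.
5. Select cohorts that clearly outperform eyeless siblings, since blind swimmers often match the rotation by chance.
6. Feed immediately afterward. A day or two of normal meals is a sensible but untested recovery period.
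7. Feed just before training and keep food in the arenas, because hungry tadpoles learn poorly.

These timings rest on practical experience, so confirm with a few animals that fasting leaves them active and healthy.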